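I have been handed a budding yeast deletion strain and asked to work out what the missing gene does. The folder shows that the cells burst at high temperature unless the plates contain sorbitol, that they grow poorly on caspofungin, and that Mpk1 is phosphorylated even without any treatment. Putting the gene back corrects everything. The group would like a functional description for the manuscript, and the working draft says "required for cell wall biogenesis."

What have we actually shown? The wall is stressed, but that could mean either too little strength or too much pressure. A cell that retains glycerol builds turgor and reinforces its wall, so sorbitol would rescue it and caspofungin would block its defense. Complementation only tells me we have the right gene.

I need three results that agree. I'll suspend washed log-phase cells in water at A600 near 0.7, add 150 µg/ml Zymolyase 20T, and track A600(t)/A600(0) against wild type and enzyme-free controls. That alone won't settle it, since remodeled defective walls can also resist digestion. I'll measure intracellular glycerol per unit of culture density in unstressed cells, with fps1Δ as my positive control. Above all, I'll delete GPD1 and GPD2 together, since one may not suffice, and recheck all three phenotypes.

Fast digestion, normal glycerol and no rescue would support the draft. Slow digestion, high glycerol and rescue would send me toward glycerol homeostasis, starting with an fps1Δ double mutant. For now, I'll write "constitutive cell wall stress" and leave the cause open.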